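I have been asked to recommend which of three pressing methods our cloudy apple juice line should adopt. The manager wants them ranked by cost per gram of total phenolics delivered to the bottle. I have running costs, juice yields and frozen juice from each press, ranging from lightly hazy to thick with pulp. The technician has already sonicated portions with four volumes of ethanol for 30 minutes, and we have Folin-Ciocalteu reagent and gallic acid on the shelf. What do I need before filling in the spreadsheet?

My ranking divides by the phenolic result, so any uneven loss could change the winner. I would normally spin these extracts clear, but pulp can retain reactive material even after sonication. I might discard a fifth to a third of the signal, differently for each press, so no single correction would rescue the ranking. Prefiltering has the same weakness.

I will therefore resuspend each extract, dilute it and complete the Folin reaction with the solids present. Only then will I filter through 0.22 μm Nylon 66 and read promptly at 760 nm, staggering tubes to equalise reaction times. Standards and blanks get identical handling.

Gallic acid equivalents are dilution factor × (blank-corrected absorbance − intercept) / slope, counting the fivefold extraction dilution. Cost per litre divided by grams per litre then gives my ranking.

The evidence for this loss is narrow, so I will also assay a preclarified portion from each press to see the gap in apple. My recommendation must mention that Folin counts ascorbate and other reductants too.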